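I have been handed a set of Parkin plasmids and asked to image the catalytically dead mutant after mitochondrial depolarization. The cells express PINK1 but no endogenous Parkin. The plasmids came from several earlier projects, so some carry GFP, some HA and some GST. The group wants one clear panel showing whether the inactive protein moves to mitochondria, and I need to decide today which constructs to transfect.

Grabbing any plasmid could give me opposite answers. With GFP or HA, dead Parkin should stay mostly cytosolic, lacking the ubiquitination feedback that multiplies its docking sites. With dimeric GST, it should accumulate anyway by binding scarce phospho-ubiquitin. I will therefore judge the need for catalysis using HA, and run wild type and mutant with both HA and GST, since the evidence covers only overexpression in one line. Adding A320R should eliminate the rescue. If we later want transient E2 partners, I can use multivalency deliberately, pairing oligomeric Ash-Parkin C431A with tetrameric Azami-Green E2 fusions.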